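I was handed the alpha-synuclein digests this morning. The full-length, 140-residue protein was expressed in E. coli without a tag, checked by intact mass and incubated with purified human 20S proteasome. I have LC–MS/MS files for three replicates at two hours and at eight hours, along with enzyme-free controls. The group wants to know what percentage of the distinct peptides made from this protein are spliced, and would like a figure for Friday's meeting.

My first thought is to divide unique spliced products by all unique products. Is there any reason that would mislead here?

It misleads when short synthetic peptides stand in for a protein, or when substrates of different lengths are compared. Products that keep a synthetic substrate's end are roughly half spliced, against about one in eight internal products, so a short substrate gives its arbitrary ends too much weight. Chemical synthesis also leaves deletion impurities, which can be digested into apparent splices.

Our substrate is the whole protein, and the question concerns that protein alone. Whatever its ends contribute belongs in the answer. It was made in bacteria, so there were no failed chemical couplings either. The ordinary ratio is right, and I will proceed as follows.

1. I will use the two-hour files, because products have had less chance to re-enter the proteasome.
2. I will search every run with the same settings, include likely host protein contaminants, and prefer a non-spliced assignment whenever it explains a spectrum equally well.
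3. I will remove peptides found in the enzyme-free controls.
4. I will collapse repeated identifications into unique sequences, treating leucine and isoleucine as indistinguishable and applying the same length limits to both product types.
5. I will inspect the spectra supporting spliced assignments and flag doubtful ones.
6. For each replicate, I will calculate S/(S + N), where S and N are the unique spliced and non-spliced counts. I will then report the mean, the range and the search criteria.

Friday's slide will carry one overall percentage, with no adjustment for length. Its caption will say that the figure describes the variety of sequences detected in this purified digest and does not measure how much of the protein ends up spliced.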